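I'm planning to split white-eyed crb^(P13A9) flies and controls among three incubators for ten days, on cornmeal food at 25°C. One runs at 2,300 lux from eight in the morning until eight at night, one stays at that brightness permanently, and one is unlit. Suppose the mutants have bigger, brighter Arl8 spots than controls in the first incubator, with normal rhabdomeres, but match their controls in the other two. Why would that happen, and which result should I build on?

That is how this phenotype behaves. It requires light and dietary carotenoids, so the unlit flies show no difference. Under permanent bright light, the controls form clusters too, which removes the contrast. Neither negative undermines the result from your first incubator.

The underlying reason is unsettled. Bright light may burden the degradative pathway through rhodopsin turnover, or the defect may simply need a daily cycle. Your three conditions wouldn't distinguish those ideas, and the lowest effective brightness isn't known. I wouldn't turn the lamps down as a precaution, since anecdotally even controls align Arl8 reliably near the rhabdomere bases only with bright days.

For the follow-up, check that the vials receive 2,100–2,500 lux and that nights are completely dark. Dissect around two in the afternoon and confirm rhabdomere integrity with an actin stain. Using slices at least 1 µm apart, detect spots at least five standard deviations above the regional mean. Normalize each stack's mean size and intensity to parallel controls. Build the project on the first incubator's schedule.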